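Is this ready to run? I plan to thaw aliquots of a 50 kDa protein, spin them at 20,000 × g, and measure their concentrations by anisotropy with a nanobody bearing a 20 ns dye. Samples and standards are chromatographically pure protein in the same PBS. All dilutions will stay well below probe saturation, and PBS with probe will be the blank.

The usual fear is a flattened standard curve, but your dilutions stay below saturation.

Your plan does resemble ones in which a reading can arise by two routes, so that the unwanted route is counted as success. In memory tests, calling a lookalike picture "new" earns credit whether the viewer spots the change or has forgotten the original.

For that to happen here, something besides target would have to slow the probe in your samples. In freeze-thaw cell lysate, soluble DNA and RNA are the first suspects, probably through viscosity, and they need digesting because spinning leaves them behind. Your tubes hold purified protein in the standards' own buffer, so thawing has no cells to release them from.

Go ahead without a nuclease step. Spin, incubate with probe for 10 minutes, and read against your standards. Take the detection limit as 3.3 times the standard deviation of the PBS blanks, divided by the slope.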